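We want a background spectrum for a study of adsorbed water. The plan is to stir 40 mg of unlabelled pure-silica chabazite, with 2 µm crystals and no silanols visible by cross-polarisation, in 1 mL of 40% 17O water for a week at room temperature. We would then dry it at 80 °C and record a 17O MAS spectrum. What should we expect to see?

You are treating a solid as an inert container for a labelled liquid, although they share the labelled element. If even a trace of liquid gets in and reacts reversibly, the container itself becomes labelled, and drying won't undo that.

Your container is made of Si–O–Si bonds, which open and close in contact with water. The background will therefore hold a substantial signal that you could mistake for tightly trapped water.

Neither hydrophobicity nor undetectable silanols prevents this exchange. A week of stirring replaces roughly 40–50% of the oxygen in chabazite with a few per cent of silanol, so take 16–20% framework 17O as a rough guide, allowing that your less defective powder may exchange less and that its diffraction pattern may look unchanged. Confirm the Si–O–Si assignment by triple-quantum MAS, which excludes mobile water. For an unlabelled background, use powder that has never met the enriched water.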